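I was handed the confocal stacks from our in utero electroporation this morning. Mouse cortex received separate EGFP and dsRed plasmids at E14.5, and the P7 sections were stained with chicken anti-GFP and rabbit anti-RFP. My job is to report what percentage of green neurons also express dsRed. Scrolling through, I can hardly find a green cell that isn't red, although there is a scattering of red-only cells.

Before counting, I need an EGFP-only brain, fixed, stained with both antibodies and imaged identically. Some rabbit anti-RFP antibodies also bind EGFP, which would produce this picture even if no green neuron contained dsRed. The red-only cells merely show that dsRed isn't turning up green. Evidence for this cross-reaction is thin, and many antibodies are specific, so I'll test ours. If the control neurons stay red-negative, including the brightest, I can count. Otherwise I'll image native dsRed in spare sections without anti-RFP, accepting that I may miss dim cells.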